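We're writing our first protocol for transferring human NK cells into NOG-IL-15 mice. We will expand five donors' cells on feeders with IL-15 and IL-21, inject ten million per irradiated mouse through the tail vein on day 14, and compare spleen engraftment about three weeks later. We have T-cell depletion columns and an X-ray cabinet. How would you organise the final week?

The part you've left open is what the cells experience just before they are tested. Whatever state that produces will accompany them, and a live-cell count won't reveal it. Mouse melanoma cells that have been crowded, for example, look viable but form poorer tumours, probably because they have shifted toward slower growth.

For your cells, the influence is cytokine stimulation. If it continues until harvest, they can cause weight loss within 24–48 hours, probably because they arrive activated. Some donors are much worse than others, so you could lose animals selectively and skew the comparison.

Grow surplus cells, and give the mice 0.9 Gy on day 10. On day 12, wash every culture and reseed with no cytokines, not even IL-15. Recount and inject on day 14. Two to four days of rest can prevent the weight loss without reducing engraftment. It hasn't worked uniformly across labs, so pilot each donor beside irradiation-only controls, and weigh before irradiation, at injection and daily afterwards.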